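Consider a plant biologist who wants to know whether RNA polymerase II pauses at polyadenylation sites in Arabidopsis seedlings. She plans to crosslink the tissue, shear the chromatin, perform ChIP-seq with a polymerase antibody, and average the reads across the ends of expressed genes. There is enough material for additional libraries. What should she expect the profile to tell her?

The usual approach compares averaged ChIP coverage at the sites with coverage at control positions and reads any difference as protein. Its flaw is that ChIP samples starting chromatin, in which positions may be unevenly represented. In human and mouse cells, excess input at intronic CTCF sites downstream of exons produces a two- to threefold polymerase bump, which matched controls, mappability correction and sparse IgG can all fail to expose. Mammalian input also rises at transcription start sites and dips at polyadenylation sites. For seedlings this is a risk, and its size and direction must be measured.

1. Prepare input by the same protocol and sequence it about as deeply as the ChIP.
2. Pair each site with a control position in the same transcript, equally far from a splice site.
3. Remove duplicates, and plot ChIP and input separately around both groups.
4. In each bin, divide summed ChIP reads by summed input reads, and compare the groups.
5. Test each bin, for example by applying Fisher's exact test to those four sums.
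6. Estimate the false-positive rate by shuffling group labels until the cumulative fraction of P-values below 0.01 changes by less than 0.001 for 10 consecutive iterations.

The separate plots matter most, since a ratio conceals which library moved. If input dips while ChIP stays flat, suspect false enrichment. If both rise equally, report no detectable enrichment beyond input, remembering that division might hide a weak signal. If the input is sparse or mismatched, the origin of any bump remains undetermined.

ChIP that rises more than input still does not establish occupancy. Immunoprecipitation can add bias, especially at active promoters and highly transcribed genes, and mock controls can miss it. The biologist should conclude that polymerase pauses only if an independent measure, such as sense-strand GRO-seq, peaks in the same place.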